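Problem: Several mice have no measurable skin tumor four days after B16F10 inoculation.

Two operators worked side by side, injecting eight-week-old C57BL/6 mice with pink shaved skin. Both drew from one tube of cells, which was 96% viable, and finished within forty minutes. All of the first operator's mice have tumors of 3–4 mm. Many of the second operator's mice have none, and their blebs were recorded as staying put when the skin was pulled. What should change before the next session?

Likely cause: The second operator injected too deeply.

Reasoning: Poor take can originate in the culture. B16F10 grown to 80–100% confluence becomes dendritic, pellets black, and establishes less well despite high viability, and the remedy then is a new thaw. That fault would travel with the suspension and affect both operators' animals. Here the same tube produced good tumors in every mouse the first operator injected, so the cells were capable and there is no reason to replace them.

Action: Correct the technique in the ordinary way. Have the second operator practice shallow intradermal placement under supervision, keeping the dose at 2 × 10^5 viable cells. Gently pull the skin after each injection and confirm that the bleb travels with it. For the present cohort, apply the preset exclusion of tumors under 2 mm before allocating treatments. Keep monitoring excluded animals, because deeply placed cells can still grow under the skin.

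Confirmation: At the next day 4 check, over 90% of each operator's mice should carry a tumor larger than 2 mm.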